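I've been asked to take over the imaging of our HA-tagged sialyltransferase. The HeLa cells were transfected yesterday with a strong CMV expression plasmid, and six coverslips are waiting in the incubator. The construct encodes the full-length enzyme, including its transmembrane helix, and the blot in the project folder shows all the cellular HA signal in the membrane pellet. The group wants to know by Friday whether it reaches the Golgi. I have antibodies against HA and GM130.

I would normally fix first, although that traps any soluble protein. With overexpressed Rab12, tagged at either end, the trapped cytosol hides the Golgi pool, so I'd briefly open unfixed cells with cold digitonin and wash before fixing. Labs report mixed success with that, so I'd check it against unextracted cells.

But this enzyme spans the membrane and is all in the pellet. I have no cytosolic pool to remove. I'll fix directly in 4% paraformaldehyde for 15 minutes, permeabilize, stain, and compare HA with GM130.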